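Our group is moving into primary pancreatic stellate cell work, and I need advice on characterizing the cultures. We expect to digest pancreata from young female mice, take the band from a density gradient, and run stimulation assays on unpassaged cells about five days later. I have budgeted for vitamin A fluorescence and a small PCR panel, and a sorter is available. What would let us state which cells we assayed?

You need a direct count of mesothelial cells, because cultures made this way contain them as well as fibroblasts. Vitamin A fluorescence does not establish their absence, and PCR for Fabp4, Pdpn or Pdgfra detects both populations.

Use the sorter on the fresh isolate. Chill it on ice for 5 minutes, label with anti-SCA1-PE and anti-F4/80-PECy5, and keep retinoid-positive cells that are F4/80-negative and SCA1-positive. Requiring SCA1 selects against mesothelium. Sorting may activate the cells, so process every treatment group alike.

The step that matters most comes on assay day, since the count must describe the culture you actually use. Grow an aliquot on chamber slides until then. Fix in 4% paraformaldehyde for 15 minutes and permeabilize in 0.4% Triton X-100 for 5 minutes. Incubate overnight at 4°C with antibodies to GPM6A for mesothelium and SCA1 for fibroblasts, then with secondaries for 2 hours at room temperature. Run a mesothelial positive control alongside.

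Add these antibodies to your budget, and report both populations as percentages of all nuclei with every assay.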